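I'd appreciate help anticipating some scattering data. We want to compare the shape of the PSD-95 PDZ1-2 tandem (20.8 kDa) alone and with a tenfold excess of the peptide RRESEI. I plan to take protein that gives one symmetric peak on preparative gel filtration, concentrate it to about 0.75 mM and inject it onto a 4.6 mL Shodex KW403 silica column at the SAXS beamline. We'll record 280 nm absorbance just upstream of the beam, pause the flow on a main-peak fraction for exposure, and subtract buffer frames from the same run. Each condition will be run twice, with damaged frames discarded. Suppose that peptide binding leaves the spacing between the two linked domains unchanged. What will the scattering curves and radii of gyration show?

The two curves should nearly superimpose, with radii of gyration of roughly 2.2–2.5 nm that differ by no more than about 0.1 nm. Both distance distributions should describe an elongated, two-lobed particle, with a peak from distances within each domain and a shoulder from distances between them.

The radius of gyration depends mainly on the size and separation of the domains, and neither changes appreciably. Two bound peptides would add about 1.6 kDa, or 8% of the mass. At full occupancy, that would raise forward scattering per protein molecule by roughly 15%, with little effect on curve shape.

Your load is about 16 mg/mL, so self-association is worth considering, since it could inflate the apparent size. However, the column dilutes the sample several-fold and separates stable aggregates from the main peak. Starting from a single symmetric peak, you should be measuring predominantly monomer, and the absorbance trace and scattering-derived mass will show whether that is so.

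One practical point affects what the agreement means. Short PDZ ligands typically bind with micromolar affinity and exchange quickly, so peptide added only to the injected sample will largely be left behind on the column. The curves would still match, but you would be comparing mostly unbound protein in both runs. To attribute the unchanged shape to the complex, include peptide in the running buffer at a concentration well above its dissociation constant.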